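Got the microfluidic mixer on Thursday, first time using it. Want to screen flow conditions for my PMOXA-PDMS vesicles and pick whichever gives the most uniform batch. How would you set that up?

I'd screen flow rate ratio and total flow in a three by three grid, keeping the polymer at 5 mg/mL in ethanol, provided it dissolves clear. Try aqueous to organic ratios of 2:1, 3:1 and 5:1 at 2, 6 and 12 mL/min. Those suit a herringbone-type mixer, while flow-focusing chips usually need tens to hundreds of µL/min.

- Before Thursday, check the chip's solvent and pressure limits, and book the DLS and cryo-TEM.
- Filter both feeds, prime out bubbles and practise with a blank run.
- Collect about 1 mL per condition, discarding the unsteady start and end. Flush with ethanol between runs, since water precipitates leftover polymer.
- Run the centre condition first, midway and last to reveal noise or fouling.
- Dilute every sample promptly to the same ethanol content, around 2%, because its viscosity skews DLS sizes.

Shortlist by DLS, looking for a single peak at a useful size and a PDI below about 0.15. Make the best three in triplicate, dialyse and remeasure. If everything is broad, halve the polymer concentration, or fall back on extrusion through 200 nm.

PDI underweights small particles and is sensitive to aggregates, so it can misrank similar batches, even below 0.1. Pick the winner by the lowest standard deviation over mean radius, from several hundred vesicles in cryo-TEM or a SAXS vesicle fit on samples concentrated to about 1% w/w.

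Either way, image every finalist, because fast mixing can give beautifully uniform micelles, alone or among vesicles. Be suspicious below about 50 nm, and try slower flow or a lower ratio if that happens.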